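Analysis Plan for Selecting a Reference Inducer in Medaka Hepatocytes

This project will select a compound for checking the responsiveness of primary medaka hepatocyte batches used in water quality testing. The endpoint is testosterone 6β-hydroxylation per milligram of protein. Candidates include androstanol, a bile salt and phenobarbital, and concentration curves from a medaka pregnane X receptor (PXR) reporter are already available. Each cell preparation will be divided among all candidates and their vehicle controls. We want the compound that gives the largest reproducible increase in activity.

Selection will rest on maxima measured in hepatocytes. Reporter curves will guide dosing, but no candidate will be excluded for a modest reporter maximum. In zebrafish cells, phenobarbital can yield about double the activity of androstanol while being the weaker reporter agonist, so choosing by reporter signal could discard the best control. That pattern has limited support and may not hold in medaka, which is why we will measure the order directly.

Each series will extend on both sides of its reporter half-maximal concentration (EC50), as solubility permits. Phenobarbital will run to about 3 mM, because a 100 μM ceiling could conceal most of its effect. The absence of the constitutive androstane receptor in fish will not count against it. Exposure will initially last 48 hours, and concentrations that reduce viability will be excluded.

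For each preparation, we will fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Only the 6β product will enter this fit. Potencies and maxima will be compared with the reporter separately, and curves without a plateau will provide only a lower bound on the maximum.

Ethoxyresorufin O-deethylase will be measured in parallel. Induction of both activities with matching EC50 values will suggest the aryl hydrocarbon receptor. Induction of 6β-hydroxylation alone, within the reporter's active range, will suggest PXR. Both assignments will remain provisional. Flurbiprofen 4-hydroxylation will show whether the ranking depends on the substrate.

If an effective reporter agonist induces poorly, we will measure the parent compound in the medium over time and repeat the exposure with replenishment. This will test the unconfirmed idea that hepatocytes deplete steroids and bile salts.

We will adopt the candidate with the highest reproducible hepatocyte maximum. Basal activity does not guarantee inducibility in every species, so if none exceeds vehicle, none will be selected.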